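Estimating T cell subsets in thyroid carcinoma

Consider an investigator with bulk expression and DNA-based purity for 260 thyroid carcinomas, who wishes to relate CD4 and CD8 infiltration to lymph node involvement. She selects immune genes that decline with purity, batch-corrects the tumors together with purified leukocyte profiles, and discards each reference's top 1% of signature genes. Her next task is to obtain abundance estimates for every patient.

The usual fit minimizes Σ_g (Y_g − Σ_c f_c X_gc)² with f_c ≥ 0, where Y_g is linear tumor expression of gene g and X_gc is its reference expression in cell type c. Squaring gives extreme genes disproportionate control. Such a gene steers the shared T cell signal toward one subset at the other's expense, mimicking biological opposition. Reference trimming offers no protection when the gene is extreme only in tumors.

The investigator should therefore compute the Pearson correlation of the two estimates across patients. If r ≤ -0.3, she identifies each tumor's most expressed remaining signature gene, removes the union from both complete matrices, and refits. She repeats this until r exceeds -0.3 and uses the resulting estimates for the lymph node analysis. Persistent anticorrelation or exhaustion of discriminating markers calls for a combined T cell estimate.

Her report should list the discarded genes, which should be few, and the initial and final correlations. The latter is selected by the procedure and is not a finding. Because the threshold is heuristic and improved accuracy is unestablished, subset staining is the best check. An independently confirmed inverse relationship should be preserved.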